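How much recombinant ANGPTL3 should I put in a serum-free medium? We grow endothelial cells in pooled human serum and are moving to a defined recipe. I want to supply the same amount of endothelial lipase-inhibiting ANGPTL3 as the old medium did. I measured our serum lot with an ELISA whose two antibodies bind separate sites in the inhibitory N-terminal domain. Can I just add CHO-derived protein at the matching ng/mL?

**Best answer:** Your antibodies bind two separate sites, so a single chain can complete the sandwich. Targeting the inhibitory domain does not help, because that domain must trimerise to work. Serum ANGPTL3 appears to be mainly full-length monomer, while CHO-derived protein is mostly trimer. Matching the readings would probably supply more than twice the intended inhibitor.

Remeasure the lot with just one of those monoclonals, biotinylated for capture and separately labelled for detection. Only oligomers can bind it twice. Calibrate with wild-type protein whose trimer content you have checked by blue native PAGE.

To verify selectivity, run serum through Superdex 200, both unspiked and spiked separately with wild type and trimerisation-defective L124A. Wild type should enlarge the early trimer peak. The mutant should enlarge the later peak in your original ELISA while barely registering in the new one. Check purified ANGPTL3/8 for cross-reactivity too.

Then match the trimer concentration, multiplied by the serum fraction in your old medium. Monomer inactivity is inferred from mutants in vitro, so compare lipase activity in both media before switching.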